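Read hastily, a blank lane says that a bacterium has no wall-cutting enzyme left. But in gels cast with bacterial walls, a clear band appears only where material is lost, and a heavily crosslinked wall probably survives a few cuts. Weak enzymes can show up on looser walls. My note: the signal asks for more than the activity does.

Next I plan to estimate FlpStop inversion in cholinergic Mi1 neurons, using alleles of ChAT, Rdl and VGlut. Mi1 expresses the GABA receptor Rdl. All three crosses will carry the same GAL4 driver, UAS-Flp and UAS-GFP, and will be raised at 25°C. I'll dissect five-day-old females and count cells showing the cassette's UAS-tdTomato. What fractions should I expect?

I too am scoring an event by a later consequence, so anything that blocks the consequence will hide the event. Inversion is my cutting, and red fluorescence is my band. The extra demand is that the reporter be transcribed from inside another gene, and a cell that silences that gene probably silences the reporter too. Mi1 doesn't use glutamate, so I could mistake a dark VGlut cross for a dead stock.

Having its own UAS doesn't guarantee the reporter will light up. I expect roughly 70–95% red cells for ChAT and Rdl, and none for VGlut. I'll divide double-positive cells by GFP-positive cells and call that a lower bound on inversion. Unlike the gel's walls, my locus can't be swapped, so I'll vary the cells instead, crossing the VGlut allele to nSyb-GAL4 with UAS-Flp. If that labels neurons and ChAT labels Mi1, I'll record the zero as valid and keep the stock.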